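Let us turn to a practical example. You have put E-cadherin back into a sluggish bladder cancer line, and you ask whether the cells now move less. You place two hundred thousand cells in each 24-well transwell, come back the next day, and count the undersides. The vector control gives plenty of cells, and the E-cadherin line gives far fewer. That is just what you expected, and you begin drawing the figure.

But picture the side you wiped clean. Multiply the cell number by each cell's footprint and divide by the membrane area. For cells fifteen microns wide on a third of a square centimeter, you get complete coverage. You made the cells sticky and then packed them together overnight. They may have stayed behind because their neighbors held them, and that can make even a faster line look slower.

So seed twenty thousand, which covers about a tenth, and fix early. Yes, do this even with sluggish cells. Recover your numbers by counting whole membranes and adding inserts. Try both lines at four, eight and sixteen hours, within one doubling time, and look before you swab. You want the earliest countable point with both lines still mostly single.

Keep crowded inserts alongside, fixed at the same moment, and work out test over control at each density. We have little evidence on how often those ratios disagree, so check. When they do, show both, and rely on the sparse one for individual movement.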